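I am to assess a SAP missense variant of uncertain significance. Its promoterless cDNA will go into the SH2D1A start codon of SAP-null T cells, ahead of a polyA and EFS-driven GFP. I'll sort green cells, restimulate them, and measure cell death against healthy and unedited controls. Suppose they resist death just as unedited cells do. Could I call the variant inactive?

I would be treating a sign that something is present as proof that it was put to work. Such signs overpromise when a further condition has to be met. Certain mutant mice stain for the liver enzyme that activates carbon tetrachloride but show no detectable injury, possibly because too little is activated. They can tell us nothing about repair.

Likewise, my green cells can tell me nothing about a variant they never make. GFP vouches for the donor alone, so I could condemn a harmless substitution.

Even normal SAP cDNA can give essentially no protein in this layout, with about half the cells green. The evidence is narrow, and suppression of the native promoter by EFS, despite the polyA, is only a proposed explanation.

I'll remove the internal promoter and use stopless cDNA-P2A-GFP, which gives normal expression of wild-type SAP here. I'll build variant and wild-type donors identically and stain both for SAP. Only if the wild type restores protein and cell death will I interpret the variant's failure.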